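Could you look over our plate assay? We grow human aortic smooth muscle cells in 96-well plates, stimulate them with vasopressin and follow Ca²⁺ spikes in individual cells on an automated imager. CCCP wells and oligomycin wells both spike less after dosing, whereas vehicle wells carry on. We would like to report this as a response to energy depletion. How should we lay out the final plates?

Give half of each plate 10 µM MitoTEMPO, a mitochondrial antioxidant. Oligomycin can inhibit spiking by raising reactive oxygen species (ROS), so its resemblance to CCCP does not establish energy depletion.

In both halves, include vehicle, 1 µM CCCP and a 20-minute exposure to 1 µM oligomycin. Image before and after dosing, then score 1 − after/before for spike rate and amplitude. Compare each drug's scores between halves, counting independent cultures as replicates.

On a sister plate, read total ROS alongside superoxide, which alone can miss the increase. Include pyocyanin and N-acetylcysteine as positive and negative controls, plus TMRE wells to verify that only CCCP depolarizes mitochondria.

Protection confined to oligomycin wells means that ROS contribute there, while CCCP probably acts through depolarization. Protection in both suggests a shared oxidative cause. If spikes stay suppressed, check that the antioxidant controlled ROS and add an ATP assay.

Findings vary between laboratories and may not transfer from arteries to cultures, so run a pilot plate first.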